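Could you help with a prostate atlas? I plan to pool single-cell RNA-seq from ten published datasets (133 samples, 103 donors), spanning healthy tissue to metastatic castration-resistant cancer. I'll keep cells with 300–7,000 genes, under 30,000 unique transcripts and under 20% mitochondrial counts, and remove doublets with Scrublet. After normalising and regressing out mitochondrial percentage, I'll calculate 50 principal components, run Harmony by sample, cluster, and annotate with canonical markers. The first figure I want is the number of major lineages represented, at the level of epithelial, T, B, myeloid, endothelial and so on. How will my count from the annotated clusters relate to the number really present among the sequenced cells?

The count could be inflated if technical differences between the ten studies produced clusters that were mistaken for cell types. However, major lineages differ by large, coordinated expression programmes, and Harmony should reduce the smaller differences between samples. Even if T cells or malignant epithelial cells remain split by study or donor, their markers will return them to the same broad label. An artefact would have to create a convincing new lineage identity to raise the count, which is unlikely, especially after doublet removal.

The count could instead fall if filtering removed an entire lineage. The 300-gene minimum will disproportionately discard neutrophils, and the mitochondrial limit may remove some luminal cells. Yet macrophages and monocytes will still represent the myeloid lineage, and abundant epithelial cells will remain. These losses affect proportions and subtypes much more than the list of lineages. A very rare population, such as Schwann cells, could merge into a neighbouring cluster, although pooling 133 samples favours its detection.

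At this resolution, the annotated count should match the number of major lineages present among the sequenced cells. The figure should count distinct lineage labels, merging clusters that share one.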